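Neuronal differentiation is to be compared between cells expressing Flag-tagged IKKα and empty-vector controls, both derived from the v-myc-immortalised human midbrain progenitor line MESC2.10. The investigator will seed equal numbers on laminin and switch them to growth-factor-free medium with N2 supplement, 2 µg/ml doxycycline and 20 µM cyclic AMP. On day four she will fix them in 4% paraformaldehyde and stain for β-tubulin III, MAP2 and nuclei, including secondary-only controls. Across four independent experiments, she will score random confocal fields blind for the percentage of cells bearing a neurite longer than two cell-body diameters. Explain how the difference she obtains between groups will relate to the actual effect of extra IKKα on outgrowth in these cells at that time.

Doxycycline deserves the first look, because its job here is to switch off tetracycline-regulated v-myc. It would also alter IKKα expression if that construct used a tetracycline-responsive promoter, but nothing described suggests this. It can inhibit mitochondrial translation and metalloproteinases, although at 2 µg/ml, roughly 4 µM, such effects should be modest and shared by both groups. Laminin, N2, cyclic AMP and growth-factor withdrawal likewise influence outgrowth or survival, but they define the common conditions under which IKKα is being tested. The small Flag tag is unlikely to drive outgrowth, and the empty vector covers vector introduction.

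Fixation and washing could detach cells or break fine processes. To distort the comparison, losses would have to be substantial and unequal between groups. Paraformaldehyde ordinarily preserves neurites on laminin well, and a process two cell-body diameters long is a robust feature. β-tubulin III reveals young neurites even when MAP2 is weak, while the nuclear stain keeps marker-negative cells in the denominator. A large staining or handling bias is therefore unlikely.

The response might be peculiar to this immortalised line. That would matter for extending the result to ordinary progenitors, but it introduces no error into a question about these same cells.

The measured difference should therefore track the actual effect of extra IKKα in direction and approximate size, expressed as the change in the percentage of cells bearing a qualifying neurite on day four. The design is sound for that purpose, whether the effect arises through earlier differentiation or faster neurite extension.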